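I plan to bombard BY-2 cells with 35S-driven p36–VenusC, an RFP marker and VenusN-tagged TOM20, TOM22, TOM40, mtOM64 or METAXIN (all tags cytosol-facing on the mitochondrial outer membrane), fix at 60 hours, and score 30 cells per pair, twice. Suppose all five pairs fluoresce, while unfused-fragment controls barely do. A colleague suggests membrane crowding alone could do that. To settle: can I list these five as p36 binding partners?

A newly made p36–VenusC molecule inserts into the mitochondrial outer membrane, where it is confined to a small surface with its tag facing the cytosol. Bombardment delivers many plasmid copies and the 35S promoter drives them hard, so it soon has many VenusN-tagged neighbours, all holding their fragments at a similar height. It collides with them repeatedly whether or not it has any affinity for them. Occasionally the fragments fold together, and that capture is essentially irreversible. By fixation at 60 hours, the fluorescence records more than two days of accumulated encounters.

For crowding to mislead, chance capture need only make a cell score as positive. As a rough estimate, a thousand molecules per square micrometre, with tags confined to a 10 nm layer, corresponds to over 100 micromolar locally. Even a tenth of that density is ample for Venus fragments to assemble unaided. An unfused fragment wanders through the cytosol and nucleus at a much lower effective concentration, so its faint signal does not measure this background.

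The molecule's history adds a second ambiguity. During insertion, p36 may briefly contact one import receptor, and Venus could trap it there or beside another subunit of the same TOM complex. Even specific proximity would therefore not identify which protein it binds. Five positives out of five, with no membrane-bound negative, fit either explanation.

The five cannot be listed as binding partners, because the colleague's explanation predicts the same result. They remain candidates whose tags can reach p36's tag. The deciding control is an unrelated outer membrane protein or minimal anchor carrying cytosol-facing VenusN at comparable abundance, and it will probably fluoresce too. Candidates should be compared with it by Venus-to-RFP intensity, at lower expression and roughly 6 to 16 hours. Any that clearly exceed it need confirmation without split Venus, using co-immunoprecipitation for association and purified domains for direct binding.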